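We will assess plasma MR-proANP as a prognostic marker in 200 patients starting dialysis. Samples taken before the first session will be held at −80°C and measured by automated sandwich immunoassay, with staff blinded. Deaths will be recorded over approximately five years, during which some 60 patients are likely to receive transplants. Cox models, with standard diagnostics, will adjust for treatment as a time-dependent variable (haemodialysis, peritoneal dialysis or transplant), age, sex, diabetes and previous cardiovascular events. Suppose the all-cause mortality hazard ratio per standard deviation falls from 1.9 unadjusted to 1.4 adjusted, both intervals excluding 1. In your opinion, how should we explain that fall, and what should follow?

MR-proANP reflects atrial stretch and accumulates as renal clearance fails. At the start of dialysis, it therefore tends to be highest in older patients with heart disease and fluid overload, who are also more likely to die and less likely to receive a transplant.

One might ask whether keeping the transplanted patients in the analysis distorts the estimate. Your time-dependent variable assigns their waiting time to dialysis and allows their risk to change at transplantation, which avoids immortal time bias. A material distortion would require the peptide to behave very differently after transplantation, with enough deaths in that period to influence the fit. Recipients are relatively fit and should contribute few deaths, so censoring them would probably give much the same hazard ratio. Your approach is appropriate.

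The fall is best explained by prognostic information that the peptide shares with the covariates, probably chiefly age and cardiovascular disease. On the log scale, the coefficient drops from 0.64 to 0.34, so roughly half the crude association remains. Each standard deviation still carries about a 40% higher hazard of death among patients alike in the adjusted factors. This supports an independent prognostic association, although it does not establish causation.

Report both estimates with their intervals, treating 1.4 as the main result. Next, assess whether adding MR-proANP to a baseline clinical model improves discrimination and calibration, and validate that model in a separate cohort.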